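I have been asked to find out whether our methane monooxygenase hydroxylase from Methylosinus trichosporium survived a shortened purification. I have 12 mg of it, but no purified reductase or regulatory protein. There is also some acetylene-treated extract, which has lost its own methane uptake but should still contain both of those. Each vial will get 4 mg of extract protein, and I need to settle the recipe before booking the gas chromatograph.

I could afford 2 mg of hydroxylase per vial, but the extract has to set the dose. Its partner proteins are limited, and spare hydroxylase may hold them in incomplete complexes. A generous addition could therefore slow methane uptake and make me reject a good purification.

I'll begin at 0.1 mg per mg of extract protein, so 0.1 × 4 = 0.4 mg, and also run 0.1, 0.2 and 0.8 mg. Even 1 mg might be too much. That ratio is borrowed from isoprene monooxygenase and the explanation is unproven, so my own curve has to decide.

Extract and NADH stay constant. For controls I need buffer, treated extract alone, and mock-treated extract with and without 0.8 mg of hydroxylase. A drop in that last pair would show that my preparation inhibits.

Where uptake rises in proportion to dose, I'll subtract the treated extract's rate and divide by the milligrams added to get an apparent specific activity. If nothing responds, I'll go lower or borrow regulatory protein to add mole for mole before blaming the purification.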